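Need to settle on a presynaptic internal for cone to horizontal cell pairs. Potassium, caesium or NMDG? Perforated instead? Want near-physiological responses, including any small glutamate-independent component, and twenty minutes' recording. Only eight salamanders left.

Use potassium, with perforated patch. Caesium and NMDG suppress potassium efflux, which could underlie your glutamate-independent component, and perforation gives release the best chance of lasting twenty minutes.

Try (in mM) 95 K-gluconate, 10 KCl, 5 NaCl, 1 magnesium chloride and 10 HEPES, at pH 7.2 and about 235 mOsm. Tip-fill with clean solution, backfill with fresh amphotericin B at 200 µg/ml, and patch the horizontal cell while access develops.

If access stays above about 30 MΩ, go whole-cell, omitting amphotericin and including 4 MgATP, 0.5 GTP, 0.5 EGTA and 10 glutamate at matched osmolarity.

To spare animals, apply 10 to 20 µM NBQX within each pair, and save caesium for testing any residual response. Check that those sweeps still show the cone's capacity transients and voltage-gated currents, since an unsealed pipette close to the horizontal cell might mimic that response by ejecting potassium.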